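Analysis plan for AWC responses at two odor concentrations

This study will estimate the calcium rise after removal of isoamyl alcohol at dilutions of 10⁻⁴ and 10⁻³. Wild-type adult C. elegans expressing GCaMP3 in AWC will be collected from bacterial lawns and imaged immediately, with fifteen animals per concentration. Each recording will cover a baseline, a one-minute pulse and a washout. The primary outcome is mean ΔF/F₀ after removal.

We predict means near zero at both concentrations, because feeding can effectively eliminate this response. Immediate imaging alone would therefore reveal little about concentration.

We will add groups held on food-free plates. A pilot with separate animals at 0, 15, 30, 60 and 120 minutes will identify the shortest deprivation giving reliable responses above buffer-only switches. That interval, including chip time, will be matched across concentrations. Because evidence across laboratories is mixed, we will verify the suppression by imaging fed and deprived animals in the same sessions and analyzing them separately.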